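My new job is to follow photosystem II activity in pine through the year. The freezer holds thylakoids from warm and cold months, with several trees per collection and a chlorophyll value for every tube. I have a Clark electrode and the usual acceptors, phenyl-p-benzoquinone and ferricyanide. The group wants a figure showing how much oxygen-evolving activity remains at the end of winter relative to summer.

What will the slope actually represent? It is production minus consumption, and pine thylakoids consume oxygen when lit, even with these acceptors. Cold acclimation strengthens that uptake. In air I could get a summer rise that ends early and a late-winter trace that falls, making the loss look far too large. A dark baseline won't capture it.

So I need to take away the oxygen for every sample. I'll bubble nitrogen through the closed chamber until it reads zero, add thylakoids in the dark, and continue for roughly ten seconds until it reads zero again, since the sample carries oxygen in. Then I'll stop the gas, seal without bubbles and immediately give 60 seconds of light.

Fresh oxygen can feed the uptake, so I'll use an early linear window. Drift-corrected slope (nmol/mL/min) × mL × 60 ÷ µg chlorophyll gives µmol O₂/mg chlorophyll/hour. I'll report that and the one-minute yield as net values. Support for this approach is still thin, so I'll check whether matched aliquots read lower in air.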